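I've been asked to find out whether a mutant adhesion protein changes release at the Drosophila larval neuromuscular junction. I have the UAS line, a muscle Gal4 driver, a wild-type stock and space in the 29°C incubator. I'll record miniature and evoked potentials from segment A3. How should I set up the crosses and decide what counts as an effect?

I can't introduce this protein without introducing something else that acts throughout the cell. Whenever a treatment has such a broad reach, its general effects can pass for the specific one. I remember that calcium restores transport in some artificial vesicles even when the transporter has no calcium sensor, probably because the membranes need divalent ions.

Here Gal4 is the broad influence, and a wild-type comparison could wrongly suggest that my protein boosts release. The direction is simply a known fact, without a known mechanism: at 30°C, muscle drivers can give 35–40% smaller quanta and roughly 50% higher quantal content.

So I'll rear wild type, driver heterozygotes, UAS-only and expressing larvae together. I'll measure the driver's offset first, check UAS-only larvae for leak, and test my protein against the driver. I won't insist that it also differ from wild type, where lost compensation could put it. Because even 29°C weakens compensation for impaired receptors, I'll retest any release phenotype at 25°C and confirm expression.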